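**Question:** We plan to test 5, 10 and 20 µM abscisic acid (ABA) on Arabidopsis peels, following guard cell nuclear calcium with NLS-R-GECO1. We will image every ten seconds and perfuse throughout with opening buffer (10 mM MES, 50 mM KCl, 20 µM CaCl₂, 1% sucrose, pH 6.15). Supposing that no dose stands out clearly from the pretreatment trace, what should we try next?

**Best answer:** Consider what your pretreatment trace represents. The cells have already been placed in special conditions, and you are calling that zero. If preparation produces part of the outcome, a treatment gets credit only for the remainder.

Fungal geneticists meet this when they put a gene under a promoter that they can switch off. The engineered strain may be impaired with the gene still on, so switching it off understates its importance.

Your equivalent of that strain is a peel in opening buffer. ABA responses are irregular and hard to pick out from an irregular background, which also raises the baseline and reduces normalized amplitudes. You could dismiss doses that work perfectly well.

So change the baseline before raising the dose. The 20 µM CaCl₂ in your buffer is sufficient to drive nuclear fluctuations, high potassium notwithstanding. Keep it for the three-hour opening in light, then perfuse with the same recipe minus CaCl₂. Record five minutes of baseline and 45 minutes with ABA, still without added calcium. Avoid a long presoak, which could weaken responses. Run a vehicle-only switch as well: it should stay flat, and if it doesn't, check calcium carryover and focus drift.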